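A pig's nasal swab can be rich in influenza yet fail a subtyping PCR. The "universal" primers were validated mainly on bird viruses and probably fit swine lineages poorly, since another viral gene still amplifies. In general, a test that depends on one small feature misses variants lacking it.

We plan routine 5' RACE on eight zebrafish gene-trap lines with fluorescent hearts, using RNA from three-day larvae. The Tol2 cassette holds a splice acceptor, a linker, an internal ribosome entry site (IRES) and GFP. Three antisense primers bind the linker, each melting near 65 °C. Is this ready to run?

Detection again rests on a stretch that some forms may lack, and those forms would read as absent.

| Swab | Gene trap |
|---|---|
| Bird virus | RNA spliced as designed |
| Swine virus | RNA spliced farther downstream |
| Primer sites probably mismatched | Primer sites removed |
| Another gene amplifies | The heart glows |

Good lines could therefore be abandoned as unmappable. Pooling lineage-matched primers helps with swabs, but no primer can match a deleted site.

Revise the plan first. A fluorescent trap can use a cryptic acceptor just ahead of its reporter and lose both linker and IRES. The evidence comes from one mosquito construct, so check it in fish. Prime within GFP, at roughly 200–300 bases from the start codon for reverse transcription, then 120–180 and 50–100 for nested PCR. Sequence products of every size, and confirm that each observed junction joins a host splice donor to the base after a cassette AG.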